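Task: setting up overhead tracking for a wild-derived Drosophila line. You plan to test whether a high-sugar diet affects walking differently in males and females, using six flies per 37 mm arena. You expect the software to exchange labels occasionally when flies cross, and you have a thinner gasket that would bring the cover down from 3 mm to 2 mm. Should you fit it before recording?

**Risk:** The thinner gasket can change the comparison itself. In young, mated w1118 flies in single-sex groups, dropping to 2 mm reduces straightness and increases central moving time. Scaled to normal variation, females' locomotion changes roughly half again as much as males'. Your line's response is unknown, so don't presume it is unaffected.

**Fix:** Leave the cover at 3 mm. Load one sex, genotype and diet per arena, average each metric over its flies, and count each video once. Exchanged labels barely disturb such averages, although individual results are lost. Spot-check encounter measures. Report the 3 mm rim and the centre separately, since pooling can hide changes in males.

**If a lower cover is unavoidable:** Film each sex at both heights in three independent runs, with matched conditions and separately calibrated scales. Hand-correct a few videos per height. Compare straightness, central moving time and your main outcome in raw units. Add videos if confidence intervals are wide, and keep the lower cover if they exclude important changes. If behaviour or the sex gap moves, return to 3 mm.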